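Skim an alkaline extraction protocol and you might declare it useless for transposase-based sequencing, since alkali unzips DNA and the enzyme needs double strands. Nevertheless, purified GenoLyse extracts from tuberculosis cultures can sequence about as well as conventional ones. Why is unknown. More generally, knowing what a reagent attacks doesn't establish what remains detectable afterward.

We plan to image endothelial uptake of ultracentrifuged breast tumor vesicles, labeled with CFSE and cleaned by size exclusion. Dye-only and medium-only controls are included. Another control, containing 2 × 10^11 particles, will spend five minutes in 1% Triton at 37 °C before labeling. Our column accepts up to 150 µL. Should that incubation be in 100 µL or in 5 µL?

Both options infer an empty sample from a reagent's reputation. Triton corresponds to the alkali, and labelable particles to the usable DNA. Here persistence is unwelcome, because a bright control could discredit real uptake.

Prefer 100 µL. For 100 nm vesicles, detergent molecules per lipid number roughly 10^11 times the microliters, divided by the particle count. That gives about 50, against a marginal two or three in 5 µL.

More detergent is a reasoned precaution with no guarantee. Brief Triton treatment can leave cells about as fluorescent as untreated material does, even with both other controls low. Resistant vesicles and protein aggregates are both possible sources.

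1. Pilot 100 µL for five minutes and for longer.
2. Count particles and measure fluorescence in treated and untreated eluates.
3. Look for remaining bilayers by electron microscopy. Fluorescent particles without them call for further purification.
4. Use the control as a blank only after confirming that labeled particles were removed.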